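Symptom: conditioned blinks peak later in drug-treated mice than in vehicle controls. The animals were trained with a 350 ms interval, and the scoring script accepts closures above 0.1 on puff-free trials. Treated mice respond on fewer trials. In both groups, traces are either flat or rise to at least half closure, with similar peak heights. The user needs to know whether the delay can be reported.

Most people would start by comparing latencies across all accepted trials, and here that is the right choice.

That comparison goes wrong when small, randomly timed lid movements slip over the threshold. They then make up a bigger portion of the weaker group's responses and drag its average toward mid-window. The lower response rate under the drug might bring this to mind. However, every accepted trace in this dataset reaches half closure, and the heights are alike across groups. Failed trials are flat and contribute no latency, so there is no pool of marginal detections to shift the mean.

Proceed with the standard analysis. Exclude trials with unstable baselines and make sure the search extends far enough beyond 350 ms to capture late peaks. Fit `latency ~ drug + factor(session) + (1|mouse) + (1|mouse:session)` to peak times, then to onsets. There is no need to raise the threshold or adjust for size.

Give the delay with its confidence interval. If the interval excludes zero, describe it as a change in timing, and list the reduced response rate as a separate finding.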